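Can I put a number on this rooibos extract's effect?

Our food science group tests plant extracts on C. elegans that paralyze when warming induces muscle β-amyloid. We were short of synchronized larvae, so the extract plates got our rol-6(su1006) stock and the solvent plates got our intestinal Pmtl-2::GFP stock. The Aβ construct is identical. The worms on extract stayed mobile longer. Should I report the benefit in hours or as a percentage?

Best answer: You can't report either yet. Despite their awkward movement, Rollers tend to paralyze later than GFP-marked worms with the same construct, so an inert extract could give your result. Split one synchronized stock between extract and solvent, warm the plates together, and subtract the solvent group's time to 50% paralysis from the extract group's. Do at least three runs. The Roller delay is known from only a few strains, so don't deduct an assumed value. To see it for yourself, put both stocks on solvent.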